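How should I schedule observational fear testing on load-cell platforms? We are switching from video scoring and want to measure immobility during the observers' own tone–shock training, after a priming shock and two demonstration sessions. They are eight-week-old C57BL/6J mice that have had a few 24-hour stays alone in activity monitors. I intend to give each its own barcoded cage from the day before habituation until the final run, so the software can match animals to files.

**Best answer:** A platform reports immobility when the mouse stops producing force fluctuations, so anything that changes freezing changes your data, just as with video. Your barcoded cages would do that. Young, repeatedly isolated C57BL/6J observers freeze less after roughly two days alone, mainly during their own tone–shock trials, and calibration cannot recover freezing that never occurs. Identify the mice by ear or tail marks instead. House them with their cagemates, for example in fours, before and between sessions, and separate them only for procedures. Waiting alone for about 15 minutes before the run is fine.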